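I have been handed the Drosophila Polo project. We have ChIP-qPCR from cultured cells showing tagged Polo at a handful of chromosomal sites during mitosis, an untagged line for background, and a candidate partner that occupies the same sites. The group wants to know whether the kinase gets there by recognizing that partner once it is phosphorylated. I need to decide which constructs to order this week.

Above all, I need an allele that disrupts the polo-box peptide-binding cleft, including its conserved tryptophan. I will align Polo with yeast Cdc5 and copy W517F/V518A/L530A. Changing only the phosphate-contacting pincer could mislead me: Cdc5 H641A/K643M keeps roughly 50–70% of its ChIP signal at cohesin sites, although recruitment there depends almost entirely on docking. That evidence covers one kinase and one partner, so I will compare both allele types in fly cells at matched protein levels. Signal left by the pincer mutant alone will not justify proposing another pathway.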